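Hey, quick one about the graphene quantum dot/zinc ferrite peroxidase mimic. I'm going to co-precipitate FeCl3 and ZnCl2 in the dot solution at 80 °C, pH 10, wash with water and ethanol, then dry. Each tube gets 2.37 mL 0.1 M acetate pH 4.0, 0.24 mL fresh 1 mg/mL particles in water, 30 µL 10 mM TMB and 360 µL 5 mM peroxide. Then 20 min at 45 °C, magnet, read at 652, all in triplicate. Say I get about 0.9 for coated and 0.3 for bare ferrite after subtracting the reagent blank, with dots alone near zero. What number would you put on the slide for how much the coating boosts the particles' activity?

I start with what 652 nm measures, which is the blue oxidised TMB accumulated over twenty minutes. The 3 mL mixture contains 100 µM TMB, 600 µM peroxide and 80 µg/mL particles. Using about 39,000 per molar per centimetre and a 1 cm path, I get roughly 23 µM product for coated particles and 8 µM for bare ones. Peroxide is plentiful and TMB isn't exhausted. Some slowing in the coated tubes is plausible, so the initial-rate ratio could be somewhat above three, but my rough depletion correction still leaves it between three and four.

Could dissolved metal be making the colour at pH 4? Zinc isn't redox-active here, and washed zinc ferrite should release little iron in twenty minutes in mild acetate. To explain the gap, the coated preparation would have to shed enough extra iron to produce twice the bare particles' entire signal. I think that unlikely, and removing the particles from a buffer preincubation and assaying the liquid would answer it if anyone asks.

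I also wonder about particles escaping the magnet, since the coating could keep them dispersed and a reagent blank wouldn't remove their absorbance. But they would need to contribute about 0.6 at 652 nm from a starting load of only 80 µg/mL. That would mean a visibly murky or brown supernatant, so I'd dismiss it if the liquid is clear blue. The near-zero result for dots alone likewise argues against their own colour or catalysis simply adding to the ferrite's.

I'd put about threefold on the slide, from 0.9 divided by 0.3. I'd word it as “about 3× the peroxidase-like activity of bare ZnFe2O4 at equal particle mass (A652 after 20 min, pH 4.0, 45 °C)”, which makes clear that it is a fixed-time comparison.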